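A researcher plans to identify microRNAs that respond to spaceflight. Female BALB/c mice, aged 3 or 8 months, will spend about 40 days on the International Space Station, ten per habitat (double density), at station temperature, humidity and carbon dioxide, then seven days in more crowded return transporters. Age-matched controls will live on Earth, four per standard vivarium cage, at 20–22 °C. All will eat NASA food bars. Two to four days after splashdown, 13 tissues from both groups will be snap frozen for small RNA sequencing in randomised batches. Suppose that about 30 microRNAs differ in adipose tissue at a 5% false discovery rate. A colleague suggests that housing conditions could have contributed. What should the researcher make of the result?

I first need to ask what separates these two groups. Age and food are matched, and randomised batches protect the sequencing, so most of the 30 differences are probably real. But every flown mouse also had different caging, crowding and air, and a false discovery rate says nothing about which difference was responsible.

Could housing be strong enough to matter? In adipose tissue, I think so. At 20–22 °C, mice are well below their thermoneutral temperature of roughly 30 °C and spend substantial energy keeping warm. A few degrees, or ten bodies sharing an enclosure instead of four, can change that demand, altering brown fat activity, white fat browning and the associated microRNAs. Crowding can also affect feeding and stress hormones. I would put less weight on humidity and carbon dioxide, but nearly seven weeks of different thermal and social conditions could plausibly shift a few dozen microRNAs.

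Then I have the journey home to consider. The flown mice undergo a week in tighter transporters, re-entry, splashdown and two to four days of recovery. Fat responds to stress and altered food intake within days, so this could also generate part of the signature. The other tissues might reveal a general stress response, and Ucp1 expression might point to altered thermogenesis, but neither would establish the cause.

I would therefore agree with the colleague and report the 30 microRNAs as associated with the combination of flight, housing and return. Housing probably contributed, although this design cannot tell me how much. To attribute changes to spaceflight, the researcher should add ground controls in matching habitats at the same density, reproducing the station's temperature, humidity and carbon dioxide, the transporter week and the dissection delay. MicroRNAs that still differ would be credible flight candidates, and tissue collected in orbit would help separate flight from landing and recovery.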